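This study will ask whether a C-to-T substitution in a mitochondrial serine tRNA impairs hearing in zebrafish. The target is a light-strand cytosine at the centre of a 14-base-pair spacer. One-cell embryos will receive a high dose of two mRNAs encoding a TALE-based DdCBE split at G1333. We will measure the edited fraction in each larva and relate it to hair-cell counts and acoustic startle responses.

A central light-strand cytosine points to putting G1333-C on the heavy-strand TALE, since opposite-strand placement edits better in mouse 3T3 cells. Strong expression in those cells also causes stray mitochondrial edits that target sequencing misses. T2A linkage cuts these to around background, with two- to threefold less target editing. Injected embryos may respond differently, so we will compare both orientations, then sequence whole mitochondrial genomes from uninjected larvae and those given separate or T2A-linked mRNAs. We will use the linked editor for the hearing assays if both mean and worst-site off-target editing fall.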